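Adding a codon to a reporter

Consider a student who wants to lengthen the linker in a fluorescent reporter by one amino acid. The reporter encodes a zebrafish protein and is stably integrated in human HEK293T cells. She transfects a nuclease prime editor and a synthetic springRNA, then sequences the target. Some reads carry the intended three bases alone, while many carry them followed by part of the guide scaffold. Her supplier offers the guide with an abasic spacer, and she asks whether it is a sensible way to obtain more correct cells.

The answer depends on where the editing takes place. In injected zebrafish embryos, an abasic spacer reduces scaffold copying without detectably increasing exact insertions. The edited reads look cleaner, but getting more correct alleles calls for a pegRNA with a short homology arm.

This student is editing cultured human cells, where the spacer can increase exact insertions. The reporter's fish origin does not change which cells repair the break. She should go ahead with the modified guide in the ordinary way.

1. Keep the targeting sequence, insert template and primer-binding site unchanged, so that any difference can be attributed to the modification.
2. Place the abasic spacer between the scaffold and the insert template. The reverse transcriptase then stops after copying the insert, before it reaches the scaffold.
3. Transfect the original and modified guides into replicate wells, using equal amounts of editor and the same guide end protection. Include untreated cells to reveal background sequencing errors.
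4. Harvest the wells together and sequence the target. Sort the reads into exact insertions, imprecise insertions, indels alone and unedited sequence, requiring both junctions to be correct for an exact call.
5. Divide exact reads by total reads to obtain the yield. Also divide exact reads by edited reads to describe how clean the editing is.
6. Isolate clones from the condition with the higher yield, and sequence the reporter in each before using it.

She can reasonably expect fewer scaffold-containing products and more correct ones. The size of the gain depends on the target and cell line, so her own wells should determine how many clones she picks. Nothing in this case requires a redesign before she tries the spacer.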